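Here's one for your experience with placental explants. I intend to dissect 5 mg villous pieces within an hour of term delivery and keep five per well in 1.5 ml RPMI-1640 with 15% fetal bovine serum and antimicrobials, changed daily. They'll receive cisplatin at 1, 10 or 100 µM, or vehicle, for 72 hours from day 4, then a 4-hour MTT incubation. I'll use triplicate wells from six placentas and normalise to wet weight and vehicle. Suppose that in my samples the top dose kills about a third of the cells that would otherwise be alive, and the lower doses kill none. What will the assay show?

MTT was developed for thin layers of cultured cells, where dye reaches every cell, substrate is plentiful and the formazan dissolves easily. Let's see how well villous tissue meets those conditions.

We can start with access. A 5 mg piece is roughly 2 mm across, and in a solid lump that size we might read only the rim. Villous tissue, however, is a loose tree of branches, many only about 50–100 µm thick, with medium between them. Four hours should allow dye to reach much of it. Some weighting towards the outer villi and trophoblast is likely, but to hide the effect, killing would have to occur mainly where MTT cannot reach. Cisplatin enters by the same route, so that is unlikely. We also have 25 mg of tissue in a generous volume, so substrate depletion at the usual dye concentration is more likely to compress the difference slightly than to erase it, provided we extract the formazan fully and read within the linear range.

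Next, is the tissue steady enough to compare? Term explants typically shed and regenerate syncytiotrophoblast during the first week, so our baseline moves. The vehicle wells go through the same process, though, and the loss we are assuming is already relative to cells that would otherwise be alive. Surviving cells may reduce somewhat less dye at 100 µM, which would deepen the drop.

Finally, could dividing by wet weight cancel the loss? It would if dead cells vanished and took a proportional share of the mass with them. Here much of the weight is matrix, trapped fluid and retained dead material, so weight should fall much less than viability.

We should therefore see about 100% of vehicle at 1 and 10 µM, and roughly two thirds of vehicle at 100 µM. Explant scatter will blur the exact figure, but the assay should show a drop of about a third at the top dose only.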